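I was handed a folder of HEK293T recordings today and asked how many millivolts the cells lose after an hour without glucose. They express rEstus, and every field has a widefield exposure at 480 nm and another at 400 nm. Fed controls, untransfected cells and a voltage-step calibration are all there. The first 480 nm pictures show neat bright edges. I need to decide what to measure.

Each picture sums light from surface sensor and internal sensor. The latter ignores membrane voltage and can show up at 400 nm while staying dark at 480 nm. Whole-cell ratios would therefore give me spurious, uneven depolarization, even after subtracting untransfected cells, which contain neither pool.

I'll trace only the 480 nm edge, trim wherever it meets 400 nm specks, and divide background-corrected F480 by F400 on exactly those pixels, calibration included. Since the evidence is just qualitative, I'll also extend some traces inward and watch for falling ratios.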